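Living material responds to being prepared, sometimes by ceasing the activity under study. Corners cut in isolated chick retina tend to launch a wave of depolarisation, probably through slight injury. The wave can silence light responses across the piece, so a customary cut makes responsive tissue look unresponsive.

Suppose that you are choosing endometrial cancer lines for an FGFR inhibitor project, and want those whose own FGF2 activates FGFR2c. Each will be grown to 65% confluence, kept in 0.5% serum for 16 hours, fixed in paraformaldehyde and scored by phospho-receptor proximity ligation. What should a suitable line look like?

Serum withdrawal, like the cut, is a habit imposed on something still alive, though it acts differently. It can deplete cellular FGF2, so a suitable line may look quiet and be discarded, even while responding well to added ligand. Results vary between labs, and some FGF loops survive starvation, so check each line.

1. Wash, then give the main arm fresh 10% serum and a comparison arm 0.5% for 16 hours.
2. In each, apply vehicle, 10 ng/mL FGF2, 300 nM infigratinib, or both for the final 30 minutes, with 5 µg/mL heparan sulfate.
3. Count puncta per nucleus, and stain for FGF2 in wells without added ligand.
4. Shortlist lines with FGF2 and inhibitor-sensitive basal signal in full serum, even if both fade on starvation.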